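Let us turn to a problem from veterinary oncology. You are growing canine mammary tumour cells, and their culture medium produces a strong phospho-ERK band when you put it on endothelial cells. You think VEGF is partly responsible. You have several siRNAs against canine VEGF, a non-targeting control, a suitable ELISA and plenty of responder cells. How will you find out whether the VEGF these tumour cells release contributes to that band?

Your instinct will be to silence VEGF and transfer the medium as it comes. But a cell's response has a ceiling. If the tumour cells supply a huge excess, removing nine-tenths may leave enough to reach that ceiling, especially with other growth factors helping. You would see two equal bands and wrongly discard your idea.

So, once the ELISA confirms depletion with each siRNA, find the range where the responders can register a loss. Give them control medium undiluted and at 1:5, 1:20, 1:50 and 1:100, alongside an unstimulated well. Run knockdown medium too if you can spare it. Keep diluting until the band weakens. You want the point just off the plateau, where the signal still stands well clear of background. This choice matters more than anything else you do, and you must make it before your independent replicates.

You may hear 1:20 recommended. That is a starting point for glioblastoma IL-8 on brain endothelium, and your dog cells need their own curve. If their undiluted medium is already submaximal, leave it alone.

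Now bring control and knockdown media to the same chosen strength with serum-free medium. Warm them, remove all the starvation medium, add the mixtures, and lyse five minutes later. If you also measure permeability, titrate for that separately and read it after about an hour.

Then challenge your answer. Does recombinant VEGF, restored to the concentration in diluted control medium, bring the band back? Do a neutralising antibody that recognises canine VEGF and a receptor inhibitor agree with the knockdown? If blocking the receptor does more, think of leftover VEGF or another ligand for that receptor. Do not expect the band to vanish, since ERK has many inputs.

Finally, state your dilution and show any undiluted comparison. You have tested a contribution at one dose, which cannot establish what the dog's tumour requires.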